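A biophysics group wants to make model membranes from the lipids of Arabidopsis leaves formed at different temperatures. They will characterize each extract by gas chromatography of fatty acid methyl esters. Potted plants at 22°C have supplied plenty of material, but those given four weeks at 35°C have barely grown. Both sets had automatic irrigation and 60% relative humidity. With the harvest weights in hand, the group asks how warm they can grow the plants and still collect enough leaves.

Leaf yield from a hot chamber reflects both the temperature and the drying power of the air. To separate them, start with saturation vapor pressure in kPa, at temperature T in °C:

e = 0.6108 × exp[17.27T/(T + 237.3)].

The deficit driving evaporation is e × (1 − RH/100). Since e rises from 2.64 at 22°C to 5.62 at 35°C, holding 60% humidity raises the deficit from 1.06 to 2.25 kPa. The hot plants therefore faced twice the demand, which roots may fail to meet even under irrigation.

Solving for the humidity that restores the original deficit gives RH = 100 × (1 − 1.06/5.62), or about 81%. This agrees with the working minimum of 80% for potted Arabidopsis spending weeks above about 32°C.

The group should keep 35°C, maintain at least 80% at leaf height throughout, and harvest expanded leaves after 25–30 days. Humid air permits vegetative growth up to roughly 36°C. Water stress is an inferred explanation and the threshold is not well mapped, so they should check leaf production at both humidities before scaling up.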